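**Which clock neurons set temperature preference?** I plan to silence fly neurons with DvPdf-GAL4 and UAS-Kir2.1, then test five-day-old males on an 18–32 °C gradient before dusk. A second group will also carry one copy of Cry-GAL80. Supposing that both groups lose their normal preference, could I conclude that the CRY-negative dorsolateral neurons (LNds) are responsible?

**Best answer.** Your inference needs one tool to work in every member of a group. Such tools often reach only some members, and the rest carry on as before, making the whole group look irrelevant. Cultured cells given three premixed plasmids are similar: for unknown reasons, many that express one fail to express all three.

Your group is the CRY-positive neurons. Any that escape GAL80 will still be silenced, so you could dismiss the very cells causing the defect.

With this driver, some do escape. One Cry-GAL80 copy blocks expression in the fifth small ventrolateral neuron (s-LNv) and the CRY-positive LNd, but spares the four PDF-positive s-LNvs despite their CRY, probably because they make too little GAL80 for their GAL4. Your surviving defect could therefore come from PDF neurons or CRY-negative LNds. Add Pdf-GAL80, which does block this driver in PDF neurons. Then image GFP in that genotype beside siblings without GAL80, co-staining for PDF, before assigning the behaviour.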